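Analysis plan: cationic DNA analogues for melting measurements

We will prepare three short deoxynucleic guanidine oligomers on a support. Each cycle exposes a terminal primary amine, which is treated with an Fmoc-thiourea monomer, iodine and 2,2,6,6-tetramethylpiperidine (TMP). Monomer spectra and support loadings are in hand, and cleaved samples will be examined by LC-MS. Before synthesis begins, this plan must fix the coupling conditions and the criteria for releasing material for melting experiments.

The products seen after an iodine-mediated coupling depend on which nucleophile captures the carbodiimide formed from the thiourea. When the chain ends in a secondary amine, as a morpholino does, TMP competes for that intermediate in spite of its hindrance. Its adducts then dominate the side products, and the base should be replaced with N-ethylmorpholine in large excess.

Every chain end in this project is a primary amine, for which TMP works well. We will therefore use the established conditions unchanged, with no base screen.

The routine analysis will have three steps.

1. We will calculate the neutral mass after each coupling as amine + thiourea − 33.99 Da, then allow for cleavage and deprotection. Each Fmoc removed subtracts 222.07 Da.
2. We will locate that product by LC-MS and compare its UV peak area with those of shorter chains. Monomer consumption alone will not count as proof of coupling.
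3. We will purify each finished oligomer and release it for melting measurements once it gives a single main peak of the expected mass.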